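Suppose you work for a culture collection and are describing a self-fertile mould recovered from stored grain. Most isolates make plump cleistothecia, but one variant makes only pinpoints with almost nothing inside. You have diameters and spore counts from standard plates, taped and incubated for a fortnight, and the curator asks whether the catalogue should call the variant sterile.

The usual move is to seal more tightly, but stronger oxygen restriction does not always improve selfing. Aspergillus nidulans hmbB mutants stay nearly barren on taped or ordinary unsealed plates, yet form some full-sized bodies on deep, unsealed agar. Whether your mould behaves similarly is unknown, so compare all three, using 40–45 mL per 9 cm dish for the deep plates. Search the colony perimeter, and count and plate spores at two, four and six weeks. In hmbB mutants, abundance takes four to six weeks, and viability declines while you wait.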